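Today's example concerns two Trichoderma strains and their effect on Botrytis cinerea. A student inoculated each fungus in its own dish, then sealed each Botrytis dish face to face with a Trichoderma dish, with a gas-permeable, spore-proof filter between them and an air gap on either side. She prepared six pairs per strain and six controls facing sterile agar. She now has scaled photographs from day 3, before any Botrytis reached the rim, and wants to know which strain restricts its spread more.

A photograph records the area a fungus occupies, but says little about its thickness or what lies underneath. That matters when Trichoderma grows into another colony, because it can advance along the agar or pack more hyphae into the same area. To compare colonization in that setting, you would harvest the whole pathogen colony and count Trichoderma DNA copies by absolute qPCR with specific primers.

Now look at how these dishes were assembled. Air and a filter separate the fungi, so only gases pass between them. There is no Trichoderma in the Botrytis colony for the camera to miss, and our student can use her photographs.

She should measure two perpendicular diameters of each Botrytis colony and average them. Percent inhibition is 100 × (C − T)/C, where C is the mean control diameter and T is the diameter in a treated dish. She then compares strains, counting each sealed pair as one replicate, and reports the difference with its confidence interval. Smaller colonies mean that spread was more strongly restricted.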